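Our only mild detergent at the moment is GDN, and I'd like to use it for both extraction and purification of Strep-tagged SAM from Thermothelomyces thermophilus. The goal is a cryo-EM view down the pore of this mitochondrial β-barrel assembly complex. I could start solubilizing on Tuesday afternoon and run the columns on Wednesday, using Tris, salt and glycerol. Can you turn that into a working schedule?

GDN will work, provided you add one ingredient. In plain buffers this SAM preparation forms artificial dimers, so you could end up reconstructing a pair made during purification. Starting with 200 mM arginine increases the proportion of single complexes.

On Tuesday, prepare two buffers, each containing 100 mM Tris-HCl, 150 mM NaCl and 200 mM arginine, adjusted afterward to pH 8.0. The extraction buffer also gets 10% glycerol, protease inhibitors and 2% GDN. The wash gets 1 mM EDTA and 0.02% GDN. At 3:30 p.m., begin a 17.5-hour extraction at about 10 mg/mL protein. Stay at 4 °C throughout.

At 9 a.m. on Wednesday, clarify, bind to Strep-Tactin and wash. Release the protein with 2.5 mM desthiobiotin in wash buffer. Follow with size exclusion in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN, and bring the pool to 5–6 mg/mL.

Then run SDS-PAGE to account for every subunit and blue-native PAGE, which resolves whole complexes, to see how much dimer persists. If most of the material is intact and single, make your grids.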